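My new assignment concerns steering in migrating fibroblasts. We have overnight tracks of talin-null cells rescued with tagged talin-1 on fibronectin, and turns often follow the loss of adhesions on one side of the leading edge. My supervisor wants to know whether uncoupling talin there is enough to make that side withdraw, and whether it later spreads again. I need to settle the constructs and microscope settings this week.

There are three requirements here: talin has to work beforehand, let go locally and reconnect afterward. A PhoCl or PhoCl2c insert would satisfy the first, but I cannot assume that a loaded insert falls apart promptly. In talin, expecting rapid collapse from either is unrealistic even with intense 405 nm exposure, which may itself make adhesions retract. That would mimic my answer.

AsLOV2-Zdk2 meets all three with light some 300 times weaker. Is a noncovalent bond enough? Its dark lifetime is near 170 seconds at 11 pN, so exp(−t/lifetime) leaves about half intact after two minutes. That is adequate, though a steady 20 pN might not be tolerated.

For withdrawal I want V416L, whose roughly threefold slower rebinding keeps more links open between pulses. For respreading I will add wild type, where recovery is established and takes about half an hour in partly lit cells, accepting that only some will collapse. I427T rebinds too quickly to help.

I will cut the construct after residue 447, since a split after 1973 would mostly disturb large peripheral adhesions. The two chains will be head–mCherry–AsLOV2 and Zdk2–YPet–rod. Before stimulating anything, I must see null cells rescued in the dark by both and by neither alone.

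Our 488 nm tracking preset has to go, as it would activate the switch. With 514 and 561 nm imaging, I will collect a baseline and then repeatedly pulse half the leading edge at 458 nm, initially at 3 mW/cm² and four scan iterations. An unresponsive control carrying C450A, L514K, G528A, L531E and N538E together gets the same treatment.

Success means stationary heads, inward-moving rods and local area loss within tens of seconds, while unlit adhesions remain. Otherwise I will tighten pulse spacing without disturbing the control, and test V416L under applied stress before trusting a negative.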